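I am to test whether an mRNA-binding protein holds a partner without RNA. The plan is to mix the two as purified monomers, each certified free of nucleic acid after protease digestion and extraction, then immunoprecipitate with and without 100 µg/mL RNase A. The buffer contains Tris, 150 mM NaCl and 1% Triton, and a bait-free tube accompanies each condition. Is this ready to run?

Most people would worry about the partner sticking to the beads, but the bait-free tubes will expose that.

What catches my attention is that I would be drawing a conclusion from resistance to an added enzyme. Anything wrapped tightly enough can seem resistant just by being out of reach. In lysates at this salt concentration, RNA bridges can survive RNase A, probably inside compact particles, and be mistaken for protein contacts.

For that to happen, there must be RNA to hide. My inputs are single proteins, and their certification involves destroying the protein, so even covered RNA would have been exposed. Mixing them cannot create a transcript.

I'll run the plan at 150 mM as written, and read reproducible binding above the bait-free background as RNA-independent.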